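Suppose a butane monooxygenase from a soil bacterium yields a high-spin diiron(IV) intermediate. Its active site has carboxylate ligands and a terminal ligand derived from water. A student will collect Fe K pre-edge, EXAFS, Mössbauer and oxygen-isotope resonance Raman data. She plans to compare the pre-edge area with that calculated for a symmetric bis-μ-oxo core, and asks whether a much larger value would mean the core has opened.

Her only closed reference is symmetric, yet the water-derived ligand could be a hydroxide on an unevenly bridged core.

**1. Why does that matter for the area?**

Such a core can be as intense as an open one without any terminal oxo. In soluble methane monooxygenase calculations, it gives about four times the area of a symmetric core with terminal water. That figure rests on one high-spin model, excluded for that enzyme by other data, so she must calculate her own. Short, covalent bridge bonds may explain the gain, although the short Fe–OH bond may supply much of it.

**2. What should she calculate?**

She should build symmetric closed, asymmetric closed and open cores inside her protein, varying bridges and terminal protonation. The essential addition is the asymmetric closed core with terminal hydroxide. Closed cores bridged by one oxo and one carboxylate oxygen also belong, since they are intense with a terminal hydroxide or oxo. All TD-DFT areas need the same calibration against known complexes and an error allowance of at least 10%. A badly mismatched area counts only against that candidate.

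**3. How should she choose if both topologies match the area?**

She starts with the EXAFS Fe–Fe distance, recalculating the methane enzyme's ranges of about 2.8–3.0 Å for closed cores and at least 3.2 Å for open ones. Models can miss by 0.2 Å, so borderline values settle little.

She then simulates Mössbauer spectra using both calculated isomer shifts, good to about 0.1 mm/s, and the experimental quadrupole splitting. One narrow doublet weighs against asymmetric closed cores. Its position matters too, because symmetric closed cores also have equivalent irons.

Finally, she compares pre-edge shape, intensity-weighted energy, and Raman frequencies and isotope shifts, reporting any misfit. She should adopt the candidate that best fits pre-edge, distance and Mössbauer data together.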